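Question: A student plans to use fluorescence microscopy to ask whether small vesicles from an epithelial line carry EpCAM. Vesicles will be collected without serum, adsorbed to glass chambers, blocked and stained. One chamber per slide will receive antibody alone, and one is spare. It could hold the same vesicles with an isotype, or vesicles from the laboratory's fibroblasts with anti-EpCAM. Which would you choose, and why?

Model answer: The design takes retained label as evidence of a target. Labels are also retained by incidental contacts, which depend on the individual label and the material it touches. A control can underestimate these if it substitutes another label or omits the material.

The isotype makes that substitution, and the antibody-only chamber tests just the blocked glass. In flow cytometry, microparticles lacking an antigen can stain above both kinds of control. Whether small vesicles on glass do so needs checking, but if they do, the student would score false EpCAM-positive spots.

I would choose the fibroblast vesicles, because the same antibody on antigen-negative particles provides that check. The student should first confirm that the fibroblasts lack EpCAM, then prepare their vesicles identically and load equal amounts. Clone, fluorochrome, concentration and exposure must all match. The antibody-only chamber should stay, to show whether blocking works on this support.

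Across several independent preparations, specific signal is estimated as epithelial minus fibroblast fluorescence. Genuine staining should consistently exceed the variation among fibroblast preparations. If both kinds of vesicle look alike, the student should report that no specific staining was detected.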